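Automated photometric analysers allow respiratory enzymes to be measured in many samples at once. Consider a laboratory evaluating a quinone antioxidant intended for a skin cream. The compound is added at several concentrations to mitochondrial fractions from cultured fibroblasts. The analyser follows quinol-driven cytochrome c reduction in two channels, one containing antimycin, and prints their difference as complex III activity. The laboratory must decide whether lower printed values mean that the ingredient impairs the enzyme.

The customary approach is to fit an inhibition curve to the printed values, but this assumes that background chemistry runs equally fast in both channels. A quinone can shuttle electrons from quinol to cytochrome c in competition with the enzyme, and may contribute more when the enzyme is blocked. Equal dosing does not prevent this. As a matter of arithmetic, a background that grows from one fifth to three fifths of a constant total halves the reported activity.

Instead, retrieve the initial total rate T and the antimycin rate B. Display both beside S = T − B, against concentration, on one absolute scale. For each preparation, express the change from vehicle as ΔS = ΔT − ΔB, and estimate confidence intervals across preparations.

Inhibition is supported when T declines and B stays level. When B climbs and T is demonstrably steady, suspect nonspecific electron transfer. Movement in both may reflect both processes. Follow up a climbing B with sample-free reactions containing the compound and each substrate, separately and together. Use respirometry before judging catalysis, since a shuttle can also disguise true inhibition.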